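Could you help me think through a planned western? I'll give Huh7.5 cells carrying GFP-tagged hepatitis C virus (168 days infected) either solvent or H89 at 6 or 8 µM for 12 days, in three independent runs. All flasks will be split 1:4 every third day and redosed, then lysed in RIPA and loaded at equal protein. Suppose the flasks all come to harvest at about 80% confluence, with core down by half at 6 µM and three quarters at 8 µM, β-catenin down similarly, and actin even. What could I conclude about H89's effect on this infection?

Let's start with what the band measures: core protein as a share of total protein in the attached cells. It could fall because each infected cell holds less, or because fewer cells are infected. If H89 did nothing to the infection, we would expect equal bands.

Could general toxicity give us the same drop? HCV replication suffers when cells stop growing, and even actin is little reassurance once we have equalised protein. But our fixed splits act as a cumulative growth test. A 20% shortfall per passage would compound over four passages to roughly 40% of the control cell number. We instead have every flask at about 80% confluence, so killing or slowed growth large enough to remove three quarters of the core is unlikely.

Next we should ask what H89 hits. At these concentrations it inhibits several kinases besides PKA, and β-catenin could fall alongside core, or because of its loss, without driving it.

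We could therefore conclude that H89 dose-dependently lowers core in this established infection, by about 50% and 75%, without appreciably impairing growth, and that β-catenin falls with it. That supports an antiviral effect, though it does not establish a PKA or β-catenin mechanism, or show how far infectious virus output falls.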